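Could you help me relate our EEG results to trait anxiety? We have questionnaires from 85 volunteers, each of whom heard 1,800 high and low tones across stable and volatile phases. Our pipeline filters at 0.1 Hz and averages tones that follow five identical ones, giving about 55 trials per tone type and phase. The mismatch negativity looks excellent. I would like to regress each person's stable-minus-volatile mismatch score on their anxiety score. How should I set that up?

First rebuild the scores, requiring only two identical preceding tones in both phases. Take pitch changes after such runs as deviants, and each run's third tone as the standard. With gentle filtering, 55 trials per cell show the mismatch well, but its phase difference is smaller and about twice as noisy, which can hide a relationship with anxiety. Relabelling should roughly double your trials and cut measurement error by about 30%. Prespecify the regression on these scores as primary, then compare its slope and confidence interval with the five-tone version.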